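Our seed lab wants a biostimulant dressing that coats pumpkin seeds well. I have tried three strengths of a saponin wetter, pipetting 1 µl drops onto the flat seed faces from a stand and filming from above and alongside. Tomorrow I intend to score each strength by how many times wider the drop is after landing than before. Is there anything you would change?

I would change the score to wetted area. Pipetted saponin drops may enclose air, particularly at your highest strength. That makes the "before" width too large, so a better-covering dressing can appear worse.

Keep volume and height identical, outline each settled patch from above after the same delay, and rank by mean area A. For a fold increase, use √(4A/π)/Dₗ, taking Dₗ = (6V/π)^(1/3) from the liquid volume, which gives 1.24 mm. The evidence comes from just one other surfactant, so look for bubbles in drops wider than that.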